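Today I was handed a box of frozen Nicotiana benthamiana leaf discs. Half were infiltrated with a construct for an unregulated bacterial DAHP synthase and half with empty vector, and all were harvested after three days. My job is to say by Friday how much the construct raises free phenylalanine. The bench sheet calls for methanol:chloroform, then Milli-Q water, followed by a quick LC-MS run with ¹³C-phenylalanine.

I expect this construct to build up arogenate too. With Milli-Q water, around half would end up as phenylalanine, flattering the construct while hardly touching the controls. My ¹³C standard corrects losses, so it would miss that gain.

I will split the phases with chilled 1% 2-amino-2-methyl-1-propanol at pH 10 instead, then reconstitute the dried upper layer in 80% methanol with 1 mM NaOH. Surviving arogenate will still give phenylalanine ions in the spectrometer, so I need a proper HILIC separation, counting only the peak that coelutes with my standard.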